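Measurements drift toward whatever is easiest to retain. Ask a computer to outline the cells on a leaf, and it may return shapes that are too small and smooth. The probable reason is that sprawling, deeply lobed cells get overlooked or chopped up, leaving simpler ones to speak for the tissue.

Ask a genome pipeline to keep only positions read in almost every individual, and diversity shrinks. Positions that vary are the likeliest to fail, so real differences get thrown out. Both procedures appear to lose an unrepresentative share.

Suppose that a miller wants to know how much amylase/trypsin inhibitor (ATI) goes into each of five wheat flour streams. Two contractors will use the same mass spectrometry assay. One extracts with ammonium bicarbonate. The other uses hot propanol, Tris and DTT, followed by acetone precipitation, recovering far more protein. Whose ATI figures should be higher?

A solvent is a filter too, and one suited to gluten need not suit a salt-soluble minority. ATIs could be flour's lobed cells or variable positions, in which case the richer extract would make the streams look poorer in inhibitors.

Only experience supplies the direction: tentatively expect higher totals from bicarbonate. The propanol workflow can fall short on inhibitors 0.19, 0.53 and WASI, perhaps through poorer dissolution, though precipitation or digestion may matter. Experience varies between laboratories, so have both contractors analyse replicate portions of the same flours and report each inhibitor separately. Specify two half-hour, room-temperature extractions of 50 mg in 0.5 mL of 50 mM bicarbonate, pH 7.8. Then use one method throughout, without a conversion factor, because the gap depends on each flour's inhibitor mixture.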